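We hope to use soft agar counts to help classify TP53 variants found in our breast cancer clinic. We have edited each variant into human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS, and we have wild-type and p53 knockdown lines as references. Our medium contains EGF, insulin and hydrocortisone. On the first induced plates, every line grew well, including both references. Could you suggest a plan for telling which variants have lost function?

Get your references to separate before scoring any variant. With EGF, insulin and hydrocortisone always present, these cells can form colonies despite normal p53, so harmless and damaging variants may look alike. The most useful change is to withhold all three briefly while RAS comes on.

1. Grow both references in complete medium without inducer. Wash them in medium lacking the supplements to reduce carryover.
2. On day 0, seed them in 0.35% agar on a 0.6% base. Both layers and the overlay should contain inducer and lack all three supplements. A base made with complete medium would feed the cells from below.
3. Leave the supplements out through days 1 and 2.
4. On day 3, add complete medium with inducer. Each supplement settles at roughly feed concentration × feed volume ÷ total well volume, so 1 mL added to 3 mL gives about quarter strength. Keep volumes identical.
5. Renew the complete medium and inducer every two to three days, and count at around three weeks.

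Alongside these, run uninduced wells and wells supplemented throughout. Use adherent cultures to verify RAS induction without supplements and to compare survival.

You want few wild-type colonies and many knockdown colonies. If wild-type counts stay high, look for serum or pituitary extract in the medium and try a longer gap. If both lines fail, check viability and shorten it. Then test every variant under the chosen schedule, with both references in each run.

The three-day interval rests on knockdown in one mammary system and is not a proven optimum, so validate your assay with known benign and loss-of-function variants. Report the outcome as colony formation after transient supplement deprivation, since it may reflect stress tolerance as well as anchorage independence.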